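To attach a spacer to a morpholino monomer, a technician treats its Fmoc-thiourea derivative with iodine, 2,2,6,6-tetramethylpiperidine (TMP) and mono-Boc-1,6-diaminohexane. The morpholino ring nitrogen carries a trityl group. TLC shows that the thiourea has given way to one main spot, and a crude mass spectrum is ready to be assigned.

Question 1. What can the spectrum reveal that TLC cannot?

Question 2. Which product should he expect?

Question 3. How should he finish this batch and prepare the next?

**Answer 1.** The mass of a coupling product identifies which nucleophile captured the carbodiimide formed from the thiourea. A vanished TLC spot shows only consumption. Capture by the intended amine gives a neutral mass of thiourea + amine − 33.99 Da. Capture by water gives thiourea − 15.98 Da, and capture by TMP gives thiourea + 107.16 Da.

**Answer 2.** He should expect the spacer-linked guanidine. TMP adducts become serious when the attacking partner is a secondary amine, such as a free morpholino NH, and that is when plentiful N-ethylmorpholine should replace it. Although a morpholino is present here, its ring nitrogen is blocked. The attacking group is the spacer's primary amine, for which TMP remains an appropriate base.

**Answer 3.** He should match the main component to the calculated product mass, allowing for the proton or sodium in the ion. He can then strip the solvent, redissolve the residue in ethyl acetate, wash out iodine with aqueous thiosulfate and purify. With identity confirmed, the next batch can follow the same TMP procedure.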